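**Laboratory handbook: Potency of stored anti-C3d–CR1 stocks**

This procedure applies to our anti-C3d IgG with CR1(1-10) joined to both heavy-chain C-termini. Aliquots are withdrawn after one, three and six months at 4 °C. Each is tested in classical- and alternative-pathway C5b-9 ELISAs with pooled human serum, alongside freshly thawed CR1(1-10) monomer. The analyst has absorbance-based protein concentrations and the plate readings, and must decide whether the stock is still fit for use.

Judge each pathway against its own target: roughly 6 to 12 times monomer potency for the alternative pathway, and about twice for the classical. A single twofold target, based on counting CR1 units, could discard sound stock and keep damaged stock.

1. **Titrate both proteins on one plate per pathway.** Match serum dilution and reach both plateaus. The fusion's alternative-pathway curve needs lower concentrations than domain counting suggests.
2. **Calculate R = IC50(monomer) / IC50(fusion).** Use moles of intact protein, because the masses differ greatly. R/2 is the gain per unit. Avoid published IC50 values, which may be extrapolated to undiluted serum.
3. **Start with limits of 4 to 15 for alternative R and 1 to 3 for classical R.** Tethered units probably bind adjacent C3b molecules, whereas C4b-based convertases gain little from pairing. These limits are judgments for this geometry, allowing for assay noise.
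4. **Hold any stock whose alternative R is 1 to 3, and check for clipping.** Losing bivalency removes the extra gain while leaving active CR1, so the classical test may still pass.
5. **Trace other failures using both ratios.** Two low values suggest overestimated concentration or general inactivation. High values suggest degraded reference, concentration error or aggregation.
6. **Update the limits from independent runs of verified lots.** Use the mean of log R plus or minus three standard deviations, because the 6 to 12 range describes related constructs and says nothing about lot variation.
7. **Confirm the pattern by hemolysis and with controls.** The mechanism is inferred, so compare a single-CR1 fusion and an untargeted bivalent Fc fusion. The parent antibody should not inhibit. Measure C3d binding separately, since high R does not prove targeting.
8. **Remeasure the ratios after changing regulator, linker, serum species or reference.** Full-length soluble CR1, for example, is already multivalent.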